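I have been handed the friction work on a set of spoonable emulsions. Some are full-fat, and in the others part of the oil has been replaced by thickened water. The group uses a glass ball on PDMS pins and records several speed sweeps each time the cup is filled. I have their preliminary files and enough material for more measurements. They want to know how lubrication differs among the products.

What counts as a replicate here? My instinct is to call the first sweep running-in and average the others. But by the second sweep, the emulsion has already been rubbed and kept warm. If friction falls faster in the thickened products, they will catch up with the full-fat ones, and I would report a match after deleting the difference. Averaging everything would blur it too. So the first sweep stays, and my replicates are fresh fillings.

Perhaps weakly stabilized droplets form an oil film at once, while thickened emulsions must break down first. That is unconfirmed, and I needn't rely on it.

First, I need identical histories. I'll run three rising logarithmic sweeps at 37 °C and 1 N, resting the sample five minutes before each.

Second, for sweep k at speed v, I'll calculate Σ_j μ_jk(v)/N over the N fillings, with the corresponding standard deviation. Claims about recipes will need independently made batches.

Third, I'll give each sweep its own panel, with all products plotted against log speed.

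Fourth, I'll compare within panels. The slow end matters because reduced-fat products may separate most at the boundary peak. I expect less separation near the minimum and at high speeds, but I'll locate those regions on my own curves.

Fifth, I'll calculate (μ₁ − μ₃)/μ₁ at the peak for every filling and see which products change most.

Sixth, I'll check the pins, using one set per batch and cleaning between fillings. If each refill restores the high friction, permanent wear isn't the explanation. Product-dependent drops would also point to the sample, although running-in could contribute. A drop seen only on new pins would suggest conditioning and could justify omitting sweep 1.

I'll merge sweeps only if they agree within replicate scatter for every product. Should sensory scores arrive, I'll correlate them by sweep and speed and validate on new products, since no sweep is known to represent eating best.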